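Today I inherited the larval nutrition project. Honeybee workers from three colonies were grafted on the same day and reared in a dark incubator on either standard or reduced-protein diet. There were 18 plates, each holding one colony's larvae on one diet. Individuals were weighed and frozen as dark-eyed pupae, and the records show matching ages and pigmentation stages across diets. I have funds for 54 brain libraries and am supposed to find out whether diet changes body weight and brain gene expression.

Most people would draw a few individuals at random from every plate and compare diets while allowing for plate and colony. I want to think through whether anything here makes that unsafe.

My one hesitation comes from work with caged adults, where a common birthday does not guarantee a common physiology. After about eight days, some adult workers resemble foragers and others resemble nurses, even without light or flight. Their weights and brains differ considerably, so I would normally profile cuticular hydrocarbons, and check glands and weights, before committing any brains to sequencing.

But these were frozen as pupae. That divergence develops during adult life, which none of them reached. There are no nurse-like or forager-like individuals in these boxes, and hexane extracts compared against adult hive bees would tell me nothing relevant. Pupal stage could matter, but the records already show that it matches. The ordinary approach stands.

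First, I will check tube labels against the plate maps and tabulate survival on each diet. Then I will randomly draw three pupae per plate, which gives me 54. I will ignore size when drawing, since it is one of the outcomes.

I will have the tubes coded before dissection, and distribute diets and colonies evenly across RNA extraction and library batches. When the reads arrive, I will remove technical failures using preset thresholds, drop genes with very low counts, and normalize.

My model will be expression ~ diet + batch, with plate nested in colony as random effects. Diet was assigned by plate, so I have nine replicates per diet. I will apply a 5% false discovery rate and report effect sizes. For weight, I will use every weighed pupa, with diet as the fixed effect and the same random effects, and inspect the residuals.

I can book the dissection bench for tomorrow.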